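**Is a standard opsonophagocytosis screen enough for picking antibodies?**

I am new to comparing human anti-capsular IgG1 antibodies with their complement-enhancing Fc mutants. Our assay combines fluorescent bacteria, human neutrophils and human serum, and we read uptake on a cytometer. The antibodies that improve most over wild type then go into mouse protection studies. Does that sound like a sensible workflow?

**Best answer:** Screening only in human serum is customary, but it can overstate a mutant's benefit in mice. A seemingly inactive wild type may trigger uptake with mouse complement and be protective.

Add a parallel titration of every antibody in 2.5% serum from your mouse strain, which is enough for human neutrophils. Give that serum its own control, heated for 30 minutes at 56°C. Choose animal candidates from those raw curves, and judge clinical promise from the human ones. Only one antibody family underlies this advice, so verify it by including wild type in your mouse study.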